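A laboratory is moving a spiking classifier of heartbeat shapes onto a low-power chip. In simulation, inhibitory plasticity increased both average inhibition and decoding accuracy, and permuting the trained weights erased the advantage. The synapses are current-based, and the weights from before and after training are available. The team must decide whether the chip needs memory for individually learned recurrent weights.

Write each learned inhibitory weight as its initial value times a common growth factor, plus an individual adjustment. Permutation puts those adjustments on the wrong neurons, so its cost combines lost structure with added harm.

To isolate growth, omit the adjustments. With g denoting the inhibitory-to-excitatory ratio of mean charge per spike, the factor is g_trained/g_initial. Apply it to inhibition in a frozen network drawn from the initial distribution, verify comparable firing, and retrain the readout. If held-out accuracy matches the trained network's on realistically difficult beats, storing learned recurrent weights is unnecessary.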